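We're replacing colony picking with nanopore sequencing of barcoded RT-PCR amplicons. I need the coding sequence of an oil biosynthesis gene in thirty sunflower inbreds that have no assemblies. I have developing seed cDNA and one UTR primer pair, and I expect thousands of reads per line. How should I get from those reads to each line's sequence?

Add a second, non-overlapping 5′ UTR forward primer before making libraries. Thousands of reads still inherit the PCR's preferences. If an inbred has duplicated first exons with different UTRs, the minor transcript can yield most of the amplicons.

Amplify all thirty lines with each forward primer separately, keeping the reverse primer constant, and barcode each reaction. Cluster reads by UTR plus coding sequence, then compare reactions. Where they disagree, or a second form recurs beyond sequencing error and splicing, sequence the genomic locus and upstream DNA. Identify each form's source before making your calls.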